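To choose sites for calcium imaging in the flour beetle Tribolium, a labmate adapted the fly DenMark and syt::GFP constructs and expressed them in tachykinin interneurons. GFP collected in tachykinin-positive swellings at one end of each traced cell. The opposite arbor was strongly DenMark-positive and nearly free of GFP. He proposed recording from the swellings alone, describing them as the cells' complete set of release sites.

This choice could leave out synapses that use a classical transmitter. Such synapses contain small clear vesicles, while syt::GFP in a peptide-making cell may chiefly mark dense-core vesicles. Well-labeled swellings show that the construct is expressed, but leave its sensitivity to the clear pool untested.

Before excluding the other arbor, he should express nsyb::GFP and compare it with tachykinin staining and DenMark in individual cells. If that arbor has nsyb::GFP puncta but no peptide, it is a candidate for mixed input and output and belongs in the recordings. If neither vesicle construct labels it, treating it as input is reasonable.

The suspected bias comes from staining in one Drosophila cell class, and beetles may sort these proteins differently. That makes serial-section immunogold electron microscopy especially valuable. Clustered clear vesicles, or a dense bar opposite a postsynaptic thickening, in an identified profile would confirm output, although a few examples would not measure its share. Meanwhile, he should describe the swellings only as probable sites of peptide release.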